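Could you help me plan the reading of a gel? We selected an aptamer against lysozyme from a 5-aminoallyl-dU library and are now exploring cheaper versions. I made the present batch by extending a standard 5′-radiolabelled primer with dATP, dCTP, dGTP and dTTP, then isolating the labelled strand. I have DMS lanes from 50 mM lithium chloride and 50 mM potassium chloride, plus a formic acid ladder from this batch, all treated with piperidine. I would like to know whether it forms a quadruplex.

Cleavage patterns depend on the residues actually present in the labelled strand. When those include 5-aminoallyl-dU, it gives bands in both the acid and DMS reactions and has to be counted. You made this batch with dTTP, so it contains ordinary thymine and the usual reading is correct, whatever the original library contained.

Treat your ladder as A+G and your DMS lanes as G. Write out the purine positions, remembering that a cut at position n gives a labelled piece n−1 nucleotides long. Find a group with distinctive spacing and count outwards from it, as the bottom bands may be missing. You should see gaps at every C and T.

Next, subtract background and divide each guanine signal by its lane total. Calculate 1 − (potassium intensity / lithium intensity) at each one. Potassium-dependent protection across the guanine runs would support a quadruplex, since lithium disfavours that fold. Your conclusion will apply to this thymine version, as the modified parent may fold differently.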